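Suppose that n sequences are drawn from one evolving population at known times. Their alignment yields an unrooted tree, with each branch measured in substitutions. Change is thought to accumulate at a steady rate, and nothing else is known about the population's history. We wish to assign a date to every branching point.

Each branch independently gains a Poisson number of substitutions with mean rate × duration. Root-to-tip distances sum these counts, so two tips have covariance equal to rate × shared duration. Regression rooting, as in TreeTime or rtt, assumes zero covariance. One chance excess on a deep branch is thus counted for every descendant and can displace the root.

The appropriate likelihood counts each branch once: L = ∏ Poisson(count; rate × duration). Because L depends on the root, fit root, rate and dates together, using BactDating with `updateRoot=TRUE`, or treedater or LSD with root search on.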